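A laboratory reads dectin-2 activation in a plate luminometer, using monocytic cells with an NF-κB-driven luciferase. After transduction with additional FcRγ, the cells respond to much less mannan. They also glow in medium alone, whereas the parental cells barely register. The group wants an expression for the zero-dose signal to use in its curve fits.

Cells carry glycans, so the stimulus is added dose D plus endogenous ligand S. Write light = background + f(D + S). Extra adaptor sensitizes f, making f(S) visible at zero dose. The glow therefore probably reflects self-recognition.

Blocking binding should shrink f(S). Culture cells for 48 hours in 25 mM mannose, 25 mM galactose or plain medium, then read after mock stimulation. A mannose-specific drop supports this model.

Sensitization can also widen variation between cells, reducing dose information despite brighter wells and a lower EC50. Checking that requires single-cell measurements.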